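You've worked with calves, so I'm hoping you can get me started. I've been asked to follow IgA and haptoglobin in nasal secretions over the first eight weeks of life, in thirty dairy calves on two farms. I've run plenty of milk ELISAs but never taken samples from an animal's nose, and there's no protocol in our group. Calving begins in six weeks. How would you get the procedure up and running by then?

I'd collect with a small foam sponge in the nostril and spin the fluid out, which gives you undiluted secretion. Six weeks is enough, provided you apply for ethical approval now.

1. This week, order two or three types of sponge or swab, and bovine IgA and haptoglobin ELISAs, choosing a sensitive haptoglobin kit because nasal levels may be low. Book the farm vet to teach you.
2. In week two, practise on five or six calves. With a helper steadying the head, wipe the nostril and insert a tethered polyurethane sponge about 5 cm, aiming low and towards the septum. Leave it for up to five minutes, with the other nostril clear.
3. Carry sponges on ice, spin in a perforated tube nested inside another at about 2,000 g for ten minutes, and freeze aliquots at −80°C. Aim for 200 µL.
4. In weeks three and four, check dilution linearity and spike recovery. Try IgA from 1:100 to 1:10,000 and haptoglobin from 1:2 to 1:50. Make a pooled plate control. Absorbents can retain proteins selectively, so one that suits IgA may not suit haptoglobin. Split gently aspirated secretion between each material and a control with no absorbent, spin, and assay both proteins. If no material recovers both well, use a separate one for each.
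5. In week five, rehearse on both farms, leaving week six spare.

If newborns yield too little, use weighed flocked swabs eluted in 500 µL PBS, checked the same way.

Sample weekly before feeding, since milk contaminates the nose. Record colostrum intake, respiratory score, disbudding and visible blood, and measure total protein. Paired serum helps distinguish local production from leakage.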